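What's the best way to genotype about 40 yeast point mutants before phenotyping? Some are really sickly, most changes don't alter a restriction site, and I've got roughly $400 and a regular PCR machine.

I'd amplify the region around each mutation by colony PCR and Sanger sequence it. At roughly $4 to $6 a read, 40 mutants cost $160 to $240, leaving enough for primers, cleanup and repeats.

1. Design primers for 400 to 700 bp products, with each mutation at least 100 bases from the sequencing primer. Nearby mutations can share a pair. If a wildtype copy is also present, make one primer specific to the mutant locus or plasmid.
2. Streak for single colonies, giving sick strains extra days. Pick typical colonies, since unusually large ones may be revertants or carry suppressors.
3. Heat a pinhead of cells in 20 µl of 20 mM NaOH at 95°C for 10 minutes, spin, and use 1 µl in a 25 µl PCR for 35 cycles.
4. Check products on a gel, clean up enzymatically, and submit them with a wildtype control. Ask about plate pricing.
5. Inspect each trace at the mutated codon, and freeze stocks from the colony you sequenced.

For stubborn PCRs, use a lithium acetate and SDS DNA prep. Allele-specific PCR is worthwhile only if you'll score the same few mutations repeatedly, as each needs optimising.

Sequencing won't reveal suppressors elsewhere, so phenotype two independent isolates of each sick mutant, freshly streaked from the freezer.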